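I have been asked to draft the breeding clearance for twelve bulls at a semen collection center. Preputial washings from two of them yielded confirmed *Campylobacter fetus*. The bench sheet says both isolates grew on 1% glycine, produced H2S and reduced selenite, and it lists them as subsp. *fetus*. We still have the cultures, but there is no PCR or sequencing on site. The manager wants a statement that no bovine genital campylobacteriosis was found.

My signature would rest on those two subspecies names, and the sheet does not establish them. Subsp. *venerealis* can tolerate up to 1.1% glycine, and its biovar intermedius is also positive for H2S and selenite. A venereal carrier could give exactly these results.

I need to see whether growth continues above 1.1%. I will pour duplicate plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, counting blood in the final volume. They will get a McFarland 1 suspension and about three microaerobic days at 36–37°C. The cutoff has little validation, so I will include genetically typed *fetus*, classical *venerealis* and intermedius. All must grow without glycine, and only *fetus* should pass 1.1%.

If a bull's isolate grows clearly at 1.2% or higher, it is presumptive *fetus*. If it stops by 1.1%, these reactions make it presumptive intermedius, an agent of notifiable disease.

Because certification is involved, both isolates go out for genetic confirmation either way. Meanwhile, I will hold the clearance and report "*C. fetus*, subspecies undetermined; *venerealis* not excluded."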